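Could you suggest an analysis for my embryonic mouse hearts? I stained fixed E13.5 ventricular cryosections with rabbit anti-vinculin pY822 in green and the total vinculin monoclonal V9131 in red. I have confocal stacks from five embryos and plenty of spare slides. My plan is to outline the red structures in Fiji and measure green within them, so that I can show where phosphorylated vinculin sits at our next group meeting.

A result from those red outlines would omit most of the real signal. In developing mouse heart, pY822 lies mainly in cytoplasmic puncta that V9131 does not label, possibly because a conformational change hides its epitope.

Stain your spare slides for pY822, alpha-actinin and N-cadherin. In single confocal planes, measure background-subtracted green across whole actinin-positive cells, then divide its mean at N-cadherin junctions by its cytoplasmic mean. Judge specificity by loss of puncta in non-phosphorylatable Y822F tissue or, less decisively, by phosphatase treatment and a second phospho-antibody. Green without red can be genuine.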